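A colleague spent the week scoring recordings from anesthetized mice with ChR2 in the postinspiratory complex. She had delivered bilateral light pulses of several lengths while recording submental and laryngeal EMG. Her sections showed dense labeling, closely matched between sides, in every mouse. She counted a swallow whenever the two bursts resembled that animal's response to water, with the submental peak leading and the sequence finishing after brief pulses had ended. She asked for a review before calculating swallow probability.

Her scoring can stand. Paired bursts become suspect when expression is sparse and uneven, because light may then recruit both muscle groups without producing a swallow. The larynx peaks first in those responses, and activity stays inside the pulse and lengthens with it, so they need their own category. Her mice, however, have dense, balanced labeling, and the events she counted keep the normal order and outlast brief pulses. She should go ahead and divide swallows by stimuli for each mouse and pulse length, with no rescoring.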